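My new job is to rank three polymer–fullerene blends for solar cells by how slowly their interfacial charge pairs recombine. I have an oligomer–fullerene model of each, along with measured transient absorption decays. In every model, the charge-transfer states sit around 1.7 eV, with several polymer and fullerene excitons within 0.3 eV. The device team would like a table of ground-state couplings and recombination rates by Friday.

My first thought was to pair each charge-transfer state with the ground state. Those nearby excitons make that risky. Two-state fragment charge difference multiplies the off-diagonal charge difference by the energy gap, so slight contamination from mixing gets multiplied by 1.7 eV. Recombination couplings may end up thirty to a hundred times too big, even for fairly pure states, although separation couplings usually stay within threefold either way. Since some channels escape entirely, my ranking could be scrambled.

For each blend, I need one donor-minus-acceptor charge matrix spanning the ground state and all low excitons and charge-transfer states, bright ones included. I will diagonalize it and group the eigenvectors by eigenvalue, near 0 or near ±2. After transforming the Hamiltonian to that basis and rediagonalizing inside each group, I can take the couplings from the elements joining the groups. I will enlarge the set until they converge, and only then calculate rates.

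The literature is inconsistent on this, so I will check whether the pairwise numbers actually differ in each blend, and use the measured decays as a rough test.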